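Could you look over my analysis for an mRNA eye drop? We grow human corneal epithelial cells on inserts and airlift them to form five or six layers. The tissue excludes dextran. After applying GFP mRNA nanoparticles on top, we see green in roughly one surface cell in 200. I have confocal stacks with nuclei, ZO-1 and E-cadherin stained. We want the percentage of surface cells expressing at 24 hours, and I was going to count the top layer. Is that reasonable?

Count the top layer as you planned, using surface cells for both numerator and denominator.

That choice causes trouble when a culture is meant to be one cell thick. There, rare positives may be unpolarized cells lying on the sealed sheet, and they have to be separated from the cells under study. Your tissue was grown to five or six layers. Its superficial cells belong there and are the ones your drop is meant to reach, so having cells beneath them is no reason to exclude them.

1. Choose fields without looking at GFP, so that bright patches do not steer your sampling.
2. Outline surface cells using the junction stains, following the local height because inserts ripple.
3. Set the GFP threshold on untreated tissue.
4. Calculate 100 × positive surface cells / all surface cells scored.
5. Aim for about 100 positives, which gives roughly ±20% relative counting precision. At your frequency, that means around 20,000 surface cells.

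Show the value for each replicate insert, and report the result as surface cell expression at 24 hours.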